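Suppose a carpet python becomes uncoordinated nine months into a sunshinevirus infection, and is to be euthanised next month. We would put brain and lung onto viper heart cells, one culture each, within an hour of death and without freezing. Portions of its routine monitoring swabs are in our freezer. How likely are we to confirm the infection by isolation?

Best answer: Most people would ask about virus dying in storage, but your tissues will be fresh. More important is that both were picked as sites of disease. What a pathologist sees is a record of past events, with no guarantee that anything infectious remains.

Your snake may well have brain lesions and lung inclusions, yet both cultures will probably be negative, leaving a real infection unconfirmed. Nobody has established why, although the immune response may cause some of the brain damage.

On the little evidence available, these two organs fail to yield virus from long-infected pythons, whereas oral-cloacal swabs, liver and kidney can. Swab weekly from now on, and rank the new and frozen samples by qPCR. Include the earliest, since loads tend to fall after about seven months. Clarify the strongest, pass it through a 0.45 µm filter, and culture it in antibacterial and antifungal medium. Send brain and lung for histology, and use pooled liver and kidney for culture two.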